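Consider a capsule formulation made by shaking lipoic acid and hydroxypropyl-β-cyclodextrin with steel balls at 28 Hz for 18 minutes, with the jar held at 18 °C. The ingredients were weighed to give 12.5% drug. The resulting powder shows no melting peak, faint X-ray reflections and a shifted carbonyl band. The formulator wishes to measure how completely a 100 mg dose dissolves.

The natural first move is to weigh 800 mg. Yet even short, cooled milling can destroy perhaps a third or more of this drug, probably through heat and shear at impacts, while the powder still looks complexed. Missing drug then masquerades as incomplete dissolution.

Losses are not well mapped, so first assay your own batch by HPLC, with an unmilled mixture as an extraction control. Divide intact drug mass by powder mass, then divide 100 mg by that loading to find the portion required. If much is missing, try spray-drying or freeze-drying and assay again.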